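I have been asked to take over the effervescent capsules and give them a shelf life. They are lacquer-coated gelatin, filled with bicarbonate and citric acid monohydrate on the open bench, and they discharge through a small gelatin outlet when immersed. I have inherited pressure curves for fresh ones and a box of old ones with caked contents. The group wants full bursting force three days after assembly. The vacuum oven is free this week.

The caking suggests premature reaction, and my first impulse is to use that oven. But what would start the reaction afterwards? Hardly any water crosses the lacquer, so I rely partly on the water in the acid crystals. Without it, gas comes slowly while the outlet sits soaking and, apparently, weakening. I could give away about 60% of the burst pressure before storage even began.

So I will keep the monohydrate as supplied and purge the glove box to 15–19% relative humidity. Mixing, filling, gluing and heat-sealing into foil will all happen inside. The pouches can go in a room-temperature drawer without desiccant, because I don't want brittle shells.

I must ask whether later firing is acceptable. If it isn't, I will also vacuum-dry the acid at 55 °C for three nights, but then the outlet needs protection. That means water-permeable polyurethane replacing the lacquer beside the powder, three dips of body and outlet in 7% enteric polymer in ethanol, and 30 minutes in simulated gastric fluid before intestinal fluid.

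The evidence is limited, so I will trace five capsules fresh and five after storage.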